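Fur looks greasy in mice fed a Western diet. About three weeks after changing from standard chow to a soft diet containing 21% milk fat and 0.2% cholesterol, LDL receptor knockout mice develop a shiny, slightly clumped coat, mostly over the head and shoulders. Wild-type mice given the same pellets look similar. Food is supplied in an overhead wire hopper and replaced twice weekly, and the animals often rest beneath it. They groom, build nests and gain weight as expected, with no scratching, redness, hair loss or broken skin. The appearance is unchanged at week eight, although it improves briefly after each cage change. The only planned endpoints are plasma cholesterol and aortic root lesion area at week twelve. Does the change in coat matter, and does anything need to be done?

The coat change is harmless, and the study can continue as planned. It is almost certainly fat from the soft pellets rubbing or crumbling onto the mice as they feed and rest under the hopper. That explains the head and shoulder distribution, the similar appearance in wild-types and the improvement with clean bedding. It should not affect plasma cholesterol or aortic root lesion area.

No treatment is needed, and bathing or wiping the mice would only add stress. If you want to reduce the mess, put less food in the hopper at each refill while keeping it continuously available, discard the crumbs and store the diet cold so the pellets stay firm. Change bedding more often only if it becomes noticeably oily, and do so for all groups alike.

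Keep checking the skin at routine weighing, since mice on a C57BL/6 background are prone to ulcerative dermatitis. Scratching, redness, hair loss or sores would justify a veterinary check, as would a ruffled coat with hunching, inactivity or weight loss. A note on the cage cards that greasy fur is expected with this diet will help care staff avoid mistaking it for poor grooming.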